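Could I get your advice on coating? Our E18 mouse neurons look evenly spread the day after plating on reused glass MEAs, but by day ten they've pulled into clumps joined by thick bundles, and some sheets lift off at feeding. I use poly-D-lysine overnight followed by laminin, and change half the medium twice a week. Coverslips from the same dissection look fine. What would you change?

I'd change how you prepare the MEA surface before coating. Reused arrays tend to become hydrophobic and carry residue, so the coating holds poorly and maturing neurites pull the cells together. Your healthy coverslips make the cells and medium unlikely culprits.

- Clean with 1% Terg-a-zyme for a few hours or overnight, then rinse thoroughly and sterilize.
- Treat with air or oxygen plasma for about a minute just before coating, if the manufacturer allows it. Water should spread rather than bead. Without plasma, soak overnight in serum-containing medium and rinse well.
- If clumping persists, replace poly-D-lysine with 0.05 to 0.1% polyethyleneimine in borate buffer, pH 8.4, for an hour, as it usually anchors cells better. Rinse four times with sterile water because the excess is toxic, then air dry.
- Apply laminin at about 20 µg/mL for 30 to 60 minutes at 37 °C, and plate without letting it dry.

Keep your feeding schedule, but add warm medium slowly against the wall. If sheets still lift, try a lower density, around 1,000 to 1,500 cells/mm².

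On the next dissection, compare both coatings on cleaned arrays, with a new array as a control. If only the new one holds past day fourteen, the old surfaces are probably worn out.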